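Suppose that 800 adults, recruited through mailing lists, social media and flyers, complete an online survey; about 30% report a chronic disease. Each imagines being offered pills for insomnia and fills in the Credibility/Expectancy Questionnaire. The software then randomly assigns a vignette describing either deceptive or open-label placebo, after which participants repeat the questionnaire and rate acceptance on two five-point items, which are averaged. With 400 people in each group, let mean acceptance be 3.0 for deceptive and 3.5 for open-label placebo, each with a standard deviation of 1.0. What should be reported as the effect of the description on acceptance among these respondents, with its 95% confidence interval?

With about 30% of your respondents chronically ill, it is worth asking whether their views of treatment could distort the comparison. They may well rate placebos differently, but the software assigns the vignette at random, so illness can differ between groups only by chance. Each group should contain about 120 such people, and the standard error of the difference in prevalence is about 3 percentage points. Even if illness shifted acceptance by a full scale point, a typical imbalance would move your estimate by only about 0.03. Explaining the whole difference would take an imbalance of 50 percentage points. Chance imbalance is also already covered by the confidence interval. If ill respondents react differently to the descriptions, your result is still the average effect for this mix of people.

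The difference in means is 3.5 minus 3.0, or 0.5 points. Its standard error is the square root of (1/400 + 1/400), or 0.071, giving a 95% margin of 1.96 times 0.071, or 0.14. With 400 people per group, the normal approximation works well for the average of two five-point items.

You can report that, among these respondents, the open-label description increased mean acceptance by 0.50 points on the five-point scale relative to the deceptive description (95% confidence interval 0.36 to 0.64). That is half a standard deviation, and it is a causal effect of the description on stated acceptance in the imagined insomnia scenario.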